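Rapid Nanopore library preparation uses an enzyme to cut and tag DNA for sequencing. A dilute extract invites the user to add a larger volume, but with Qiagen EZ1 extracts this reportedly gives poorer libraries. The elution buffer appears to inhibit the reaction, with sodium azide as the suspected ingredient.

The broader point is that a transfer calculated for one component delivers all the others too. A prediction based only on the intended ingredient may then greatly overestimate the signal.

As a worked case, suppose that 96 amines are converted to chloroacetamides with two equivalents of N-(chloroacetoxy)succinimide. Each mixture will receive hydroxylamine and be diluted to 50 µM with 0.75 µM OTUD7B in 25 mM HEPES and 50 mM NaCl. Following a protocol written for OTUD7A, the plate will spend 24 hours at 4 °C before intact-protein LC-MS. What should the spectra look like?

Counting only the fragments, one would predict a strong protein peak in every well, sometimes joined by a heavier adduct. But the fragments deliver hydroxylamine as the DNA delivers buffer, which is reason to question that picture. The outcome has to be learned protein by protein: OTUD7A withstands the quench, whereas the closely related OTUD7B loses signal, probably through destabilisation. Expect weak or missing spectra across the plate, with any genuine inhibitors hidden among them.

The sequencing problem is handled by limiting volume, but no safe hydroxylamine level is known. Before using the library, incubate OTUD7B under these conditions with DMSO, hydroxylamine alone, and quenched and unquenched amine-free mixtures. If absolute signal falls with hydroxylamine, and the unquenched blank is largely free of 76 Da additions, leave out the quench. Run reagent-only wells alongside the library, reject compounds that label more than once, and verify each hit with purified material.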